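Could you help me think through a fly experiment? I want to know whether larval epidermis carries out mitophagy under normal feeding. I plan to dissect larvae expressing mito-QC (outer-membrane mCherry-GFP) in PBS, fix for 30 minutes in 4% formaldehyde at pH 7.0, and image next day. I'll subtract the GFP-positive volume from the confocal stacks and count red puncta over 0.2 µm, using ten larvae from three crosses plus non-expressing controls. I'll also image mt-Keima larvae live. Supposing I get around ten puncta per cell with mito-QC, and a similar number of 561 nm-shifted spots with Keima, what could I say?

The inference rests on comparing red-only puncta with the red and green mitochondrial network, so the question is whether anything besides lysosomal delivery could separate the colours. Non-expressing larvae account for autofluorescence, but they cannot account for reporter aggregates or uneven brightness. An ordinary aggregate, however, contains both fluorophores and would be subtracted with the GFP-positive volume. Uneven signal or channel misalignment could leave red slivers, though these would mostly hug the network, and the size cutoff would remove some.

To overturn the conclusion, such artefacts would have to explain nearly all ten puncta, and a separate artefact would have to produce a similar number with Keima. That reporter is a different protein, sits in the matrix, is imaged live and signals acidity through an excitation ratio in which concentration largely cancels. Its matrix location also argues against mere disposal of an outer-membrane tag. Such a double coincidence is unlikely.

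Fixation is the other difference, since it collapses the lysosomal pH gradient and could let quenched GFP recover. However, GFP in mature lysosomes is also denatured or degraded while mCherry persists, and fixing at pH 7.0 protects the green signal of ordinary mitochondria. Any recovery would lower the count, and agreement with live Keima suggests that the loss is small.

The result would support saying that larval epidermis carries out basal mitophagy under normal feeding, with about ten mitolysosomes per cell, corroborated by two reporters. That figure is a steady-state abundance, and it does not give a turnover rate or identify the delivery pathway.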